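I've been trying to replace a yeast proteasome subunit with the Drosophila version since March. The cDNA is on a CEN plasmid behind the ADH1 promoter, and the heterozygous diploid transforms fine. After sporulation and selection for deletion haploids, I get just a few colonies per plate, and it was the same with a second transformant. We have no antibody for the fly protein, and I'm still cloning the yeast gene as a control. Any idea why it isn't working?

My best bet is that the fly subunit isn't rescuing at this expression level and the few colonies are escapers, but you can't separate that from an assay problem without controls. I'd consider these causes, in order:

- Expression may be too low, as proteasome subunits are abundant. Try the GPD promoter on CEN and 2 micron plasmids, plus the yeast gene's own promoter.
- The protein may assemble poorly with its yeast partners. Try germinating at 25 °C. If it's a beta subunit with a propeptide, substitute the yeast propeptide.
- Plating may be missing real rescue, perhaps because it's weak. This doesn't happen in every setup, so check with tetrads.
- Sporulation or selection may be failing. Look for tetrads and check the medium.
- The clone may be wrong. Sequence it, confirm the stop codon, since extra C-terminal residues can disrupt assembly, and check that it isn't a testis-specific paralog.

The quickest test is to plate your existing spores with and without selection for the deletion. Few colonies on both implicates the assay, while plenty without selection points to failed or undetected rescue. If the plasmid carries URA3, also streak the survivors on 5-FOA, where true rescues will die.

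Finish the yeast control before chasing an antibody. Gap repair in yeast is a quick route if the cloning is stuck. Before changing promoters, dissect about 20 tetrads per construct, including empty vector, even if the yeast control plates well. Allow a week on YPD. Recurring spores that carry the deletion and depend on the plasmid mean rescue, even as small colonies or third survivors. If only the yeast gene rescues in tetrads despite these changes, call the fly gene noncomplementing, or try chimeras to find the incompatible region.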